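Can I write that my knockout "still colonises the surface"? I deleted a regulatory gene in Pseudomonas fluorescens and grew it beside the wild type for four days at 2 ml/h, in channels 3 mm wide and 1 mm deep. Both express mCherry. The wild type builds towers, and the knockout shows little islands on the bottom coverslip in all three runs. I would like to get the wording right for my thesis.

Not yet. Your flow produces about 1 mPa of wall shear, so those islands could be sediment, hiding a nearly complete defect in all three runs. For now, write "residual aggregates whose attachment was untested".

To find out, repeat the experiment and finish with a flush. No standard rate exists, so turn up the flow gradually on spare wild-type channels. Pick a rate and time that clear drifting cells and let biomass level off while sparing the towers. Give every channel exactly that treatment in complete medium at growth temperature, noting ml/h and minutes.

Image mCherry in the same fields before and after, and divide final by initial biomass. Then drop back to 2 ml/h and assess membrane damage with SYTO 9 and propidium iodide, using an mCherry-only control because the red signals overlap. Watch for filaments. Check that the towers survived, the knockout grows in liquid medium, and complementation restores biofilm that stays put.

Living islands that remain justify "reduced biofilm formation". Islands that disappear were loosely associated, though they could include fragile biofilm.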